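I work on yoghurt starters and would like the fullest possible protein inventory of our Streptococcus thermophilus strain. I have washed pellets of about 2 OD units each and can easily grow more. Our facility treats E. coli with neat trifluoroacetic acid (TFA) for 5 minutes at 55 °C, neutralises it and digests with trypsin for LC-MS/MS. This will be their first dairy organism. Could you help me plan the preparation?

A protein inventory is built from peptides, and those come only from proteins that lysis made available to trypsin. TFA does this well for many bacteria, but in Staphylococcus aureus it can give about a third as many peptides as bead-beating, even with complete killing and ordinary protein yields. I cannot predict which way your organism will go, so test it first.

1. Split one culture into six pellets of 2 OD units.
2. Treat three with 50 µL of TFA as usual, then add 450 µL of 2 M Tris base.
3. Heat three in 500 µL of 2% SDS for 10 minutes at 95 °C. Beat with 0.1 mm silica beads for three 45-second cycles at 6.5 m/s, with 90-second rests. Clarify and remove the SDS by SP3 magnetic bead cleanup.
4. Reduce, alkylate and digest all six. Inject equal peptide amounts under identical settings, and disable match-between-runs, which can hide losses.

Compare fully cleaved peptides, replicate precision and proteins with at least two peptides. Keep the cheaper TFA protocol if depth is comparable, and otherwise use bead-beating.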